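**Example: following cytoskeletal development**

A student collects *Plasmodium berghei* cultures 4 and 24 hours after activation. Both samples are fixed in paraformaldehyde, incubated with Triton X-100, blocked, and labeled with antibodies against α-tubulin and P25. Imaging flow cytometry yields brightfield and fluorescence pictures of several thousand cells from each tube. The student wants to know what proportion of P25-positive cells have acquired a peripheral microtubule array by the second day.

Standard immunofluorescence analysis is appropriate. Select focused, single, P25-positive cells and divide them by circularity and aspect ratio, leaving tubulin out of the gating. Set background with a control lacking the anti-tubulin antibody. Then divide the number of cells with a peripheral array by the total number of P25-positive cells. Remember that round cells at 24 hours may be unfertilized females or arrested zygotes.

Such a time course can mislead when unfixed cells are stained with Tubulin Tracker Deep Red. That probe labels early stages but appears to be excluded by intact mature ookinetes, which then need a brief lysophosphatidylcholine treatment. Support for this effect is limited and varies among laboratories, so anyone using unfixed cells should compare treated and untreated portions.

Here, however, the cells were fixed and exposed to Triton X-100, which opens membranes sufficiently to admit antibodies. A further permeabilization step would serve no purpose. Provided that the usual staining controls are satisfactory, the student can score the existing images and report the proportion directly.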